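A day's soak in water can decide whether dried, alkali-treated cellulose accepts a polymer graft. Without it, almost nothing attaches, probably because drying has shut the pores leading to the reactive sites. Chemists may blame oxygen, but excluding air does not help.

In tadpole tails, an RNA stain readily enters the notochord, a stiff internal rod, just after amputation. Once healing covers the cut, staining weakens even where the RNA persists. In both cases, a failure to get in can pass for having nothing to act on.

**Exercise**

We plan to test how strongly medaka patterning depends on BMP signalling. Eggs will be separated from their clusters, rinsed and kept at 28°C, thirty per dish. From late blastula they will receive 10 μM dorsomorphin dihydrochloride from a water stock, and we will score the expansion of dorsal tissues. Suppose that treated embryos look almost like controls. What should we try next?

**Solution**

The treatment is applied outside a covering, while its target lies within. Whenever a covering slows entry, the response reflects delivery as well as sensitivity. Here the inhibitor corresponds to the grafting reagents or stain, and the egg envelope, or chorion, to the closed pores or healed wound. We could wrongly decide that medaka hardly needs BMP.

Zebrafish should be dechorionated before receiving this salt, because 10 μM moderately dorsalizes naked embryos but reportedly does much less to intact ones. Restricted entry is the probable explanation. The evidence is thin, and for medaka it supplies only a suspicion.

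Test that before raising the dose, which risks off-target effects. Dechorionate half a batch by a medaka method, normally pronase followed by hatching enzyme. At late blastula, give intact and naked groups either 10 μM drug or water, and compare the frequency and severity of dorsalization. If only the naked, treated group responds clearly, dechorionate all embryos from then on.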